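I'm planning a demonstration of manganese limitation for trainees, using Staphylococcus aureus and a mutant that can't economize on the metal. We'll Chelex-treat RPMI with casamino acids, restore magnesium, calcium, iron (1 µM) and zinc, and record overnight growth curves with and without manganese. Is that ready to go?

Best answer: You're testing an addition against a background that may already do its job, and that tends to erase the contrast. A nitric oxide donor barely affects snail neurons in intact ganglia, for example, because the tissue makes its own.

Your background includes iron, and 1 µM rescues this kind of mutant, probably by substituting for manganese in enzymes. The trainees would see overlapping curves and decide that the gene doesn't matter.

Leave out manganese, iron and zinc, keeping 1 mM MgCl₂ and 100 µM CaCl₂. Preculture overnight in that, dilute 1:100, and add each metal back separately at 1 µM. To show that the defect really concerns manganese, check that deleting the manganese importers worsens it, compared with the importer-deficient parent.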